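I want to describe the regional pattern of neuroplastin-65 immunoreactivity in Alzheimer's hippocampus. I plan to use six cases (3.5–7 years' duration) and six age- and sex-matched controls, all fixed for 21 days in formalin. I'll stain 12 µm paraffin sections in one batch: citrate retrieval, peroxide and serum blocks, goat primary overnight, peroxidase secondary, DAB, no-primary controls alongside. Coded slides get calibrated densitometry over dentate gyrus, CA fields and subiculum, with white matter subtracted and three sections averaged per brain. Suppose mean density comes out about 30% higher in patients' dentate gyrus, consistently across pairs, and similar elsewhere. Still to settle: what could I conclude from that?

Let's start with what we measure, which is DAB density per area of section. That can rise because there is more accessible antigen or because the same antigen is packed into less tissue. For packing alone to give 30%, the dentate would have to lose roughly 23% of its volume while keeping all its neuroplastin-65.

Is that likely? The molecular layer can thin in Alzheimer's disease, but it does so largely by losing terminals and dendrites, the very membranes that carry this protein. Shrinkage therefore removes signal as well as volume. Granule cells are also relatively spared, while CA1 and subiculum usually suffer more, so general compaction should show up most strongly there. It may contribute, but it is an unlikely explanation for the whole dentate difference. Measuring layer thickness and cell density on adjacent Nissl sections would help us size its share. Conversely, similar density in a depleted CA1 need not mean that its total protein is unchanged.

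Could the processing create the pattern? We have equal fixation, one staining batch, coded slides and no-primary controls. A difference in antigen preservation or in the subtracted white matter would tend to shift every region, so it fits poorly with a rise confined to one.

We can conclude that neuroplastin-65 immunoreactivity is about 30% higher in the dentate gyrus of these patients, with no detected difference in the CA fields or subiculum. That is a sound regional description, provided the antibody is specific for the 65 isoform. We should keep the word immunoreactivity, because DAB density does not translate directly into 30% more protein or more expression per neuron. Compensatory synaptic remodelling after loss of entorhinal input is a reasonable hypothesis, but these sections would not establish it.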